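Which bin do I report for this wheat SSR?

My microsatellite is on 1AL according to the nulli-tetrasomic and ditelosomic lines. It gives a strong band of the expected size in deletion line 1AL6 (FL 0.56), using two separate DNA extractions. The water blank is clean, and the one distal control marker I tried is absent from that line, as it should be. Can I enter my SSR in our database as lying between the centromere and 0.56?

Not yet. Enter "1AL, bin unresolved". 1AL6 retains some distal markers despite its shortened chromosome, and PCR detects them wherever they survive. One control can miss this.

Run 1AL1 (0.17) and 1AL3 (0.61). Bands in both mean centromere–0.17, a band only in 1AL3 means 0.17–0.61, and no band in either means 0.61–1.00, regardless of 1AL6.

Evidence across seed lots is lacking, so test yours with several scattered distal markers. Trust a breakpoint only if losses nest, with shorter arms lacking everything that longer arms lack.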